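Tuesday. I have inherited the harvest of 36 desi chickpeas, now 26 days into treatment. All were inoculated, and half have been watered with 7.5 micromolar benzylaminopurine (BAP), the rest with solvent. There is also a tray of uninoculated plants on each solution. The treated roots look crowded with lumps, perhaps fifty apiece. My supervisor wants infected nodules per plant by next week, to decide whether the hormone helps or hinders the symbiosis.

Normally I would split each lump and tally the pink ones, but that could credit BAP with infections that never happened. At this age, hormone-induced chickpea pseudonodules can be pink with no rhizobia inside. If they equalled the real nodules in number, I would report double the truth. Peripheral veins won't separate them, and a broad shape is only suggestive.

So I need to see cells, even in the most convincingly pink lumps. I'll count everything, pick randomly within each plant, embed in 3% agarose and take 100 micrometre sections through the middle. The stain is 0.05% toluidine blue, pH 4.4.

I'm looking for big central cells filled with dark purple. If several slices show just smaller cells with coloured walls and unstained insides, I'll mark that lump uninfected. Rotten ones are unscorable. Each plant's total times its own infected fraction gives my answer.

I'll start with the controls. Uninoculated solvent roots should be bare, and BAP-only versus inoculated solvent material will set my staining time. Pink pseudonodules are thinly documented, so this also tells me whether our cultivar makes them.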